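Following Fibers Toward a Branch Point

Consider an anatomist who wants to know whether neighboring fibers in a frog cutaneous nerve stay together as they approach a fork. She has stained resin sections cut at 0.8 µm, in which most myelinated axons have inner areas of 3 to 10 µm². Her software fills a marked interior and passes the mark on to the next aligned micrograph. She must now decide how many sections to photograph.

Inner areas of 3 to 10 µm² mark these as small axons. By d = 2√(area/π), they are about 2 to 3.6 µm wide. When many fall below 4 µm, every section should be photographed and traced, however coarse the anatomical question.

A narrow interior offers the transferred seed only a small target. Axons meander and change shape, and alignment is imperfect, so doubling the gap more than doubles the chance of a miss. Half as many images therefore bring roughly a third more corrections, and a third as many bring nearly half again as many. Comparing an assumed tilt displacement with the radius conceals this cost, because it treats the fiber as a regular cylinder.

These proportions rest on limited evidence, and larger fibers or trackers that predict motion may be more forgiving. Before omitting sections, follow one set of axons, with small ones in their true proportion, through a short segment at 0.8, 1.6 and 2.4 µm. Compare total interruptions over that segment, and weigh any extra corrections against the photography saved.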